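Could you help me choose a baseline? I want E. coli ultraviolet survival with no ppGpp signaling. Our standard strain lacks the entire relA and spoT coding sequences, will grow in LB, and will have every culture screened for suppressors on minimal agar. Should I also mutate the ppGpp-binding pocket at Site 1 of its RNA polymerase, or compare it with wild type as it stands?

Suppressors are the usual fear with this strain, but your minimal plates already address them.

The other question is whether an established negative is really a zero. A system that has only been weakened can keep working well enough to hide its own importance. That is probably why the traditional Site 1 allele (β′ R362A R417A K615A, ωΔ2–5), which spares most of the guanine pocket, understates the site's role, while β′ K615A I619A D622A Q623A approaches ppGpp-null sensitivity. Such substitutions call for a binding test on elongation complexes.

For that problem to arise, though, something functional must remain. RelA and SpoT are the cell's ppGpp synthetases, and you have physically removed both genes. Even a perfect pocket has no ppGpp to bind. Use the strain as it stands, and irradiate it beside wild type across your dose range.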